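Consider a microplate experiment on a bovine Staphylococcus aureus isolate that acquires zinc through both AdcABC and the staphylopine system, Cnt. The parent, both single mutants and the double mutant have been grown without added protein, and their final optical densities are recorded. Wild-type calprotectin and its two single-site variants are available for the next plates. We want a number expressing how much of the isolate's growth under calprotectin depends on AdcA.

Begin with what produces a reading. Optical density combines the medium's background, the strain's ordinary yield and the protein's inhibition. Subtracting blanks removes the first, and a ratio removes the second:

R = (density with protein)/(density without).

The mutant retains R(mutant)/R(parent) of the parent's tolerance, so its defect is

D = 1 − R(mutant)/R(parent).

Now ask what sets R(mutant). Without AdcA, cells rely on staphylopine, so D reflects how far that route falls short. Staphylopine binds several metals, and its performance can depend on which are available. Wild-type calprotectin has a zinc site and a second site for zinc, manganese and ferrous iron. Disabling the second halves zinc capacity but also frees metals that appear to hinder staphylopine-mediated zinc uptake. D can therefore be substantial with zinc-only protein and undetectable with wild type. Because D belongs to a particular metal environment, the procedure follows.

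1. Measure AdcA's contribution with wild-type protein.
2. Hold background metals constant, starting with 38% tryptic soy broth in buffer, about 2 mM calcium and 1 µM each of added manganese and zinc. Excess manganese could recreate the problem.
3. Span no inhibition to strong inhibition of the parent, reporting D separately for each protein and dose.
4. If supplies permit, compare the single-site variants at equal concentration. Their nominal zinc capacities match, so a defect unique to the zinc-only variant points toward freed metals.
5. If D is near zero, examine the cnt and double mutants. A double mutant growing worse than either single reveals overlapping functions.
6. Test interference by titrating manganese and iron separately at fixed zinc and protein, watching whether D rises.

That last check matters because the mechanism is inferred, the responsible metal is unknown, and added metals may harm zinc-starved cells in other ways. The effect's size must be measured in this isolate.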